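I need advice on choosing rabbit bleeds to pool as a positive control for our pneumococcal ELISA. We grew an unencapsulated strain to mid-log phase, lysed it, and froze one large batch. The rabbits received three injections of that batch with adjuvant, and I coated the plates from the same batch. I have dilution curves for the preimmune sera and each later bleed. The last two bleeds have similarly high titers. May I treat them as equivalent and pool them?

Titers like these arise when an animal makes antibodies to injected material and those antibodies bind whatever part of it is present on the plate. The reading therefore depends on how well the coating represents what the animal encountered.

That match can fail with sera from nasal carriage. Colonizing pneumococci grow as biofilms, so broth lysate can understate the response and make unlike sera appear alike. Your rabbits, however, were immunized with the very batch that coats your wells. There is no growth-state mismatch, and making a biofilm lysate would not help this decision.

Go ahead with your existing curves. Subtract the blanks, confirm that preimmune binding is low, and compare the bleeds over the unsaturated part of the dilution range. If they agree within your normal replicate variation, combine them. Titrate the pool once more, choose a working dilution in the responsive part of the curve, and freeze single-use aliquots. Record the lysate batch on the label, since the assigned titer applies to that preparation.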